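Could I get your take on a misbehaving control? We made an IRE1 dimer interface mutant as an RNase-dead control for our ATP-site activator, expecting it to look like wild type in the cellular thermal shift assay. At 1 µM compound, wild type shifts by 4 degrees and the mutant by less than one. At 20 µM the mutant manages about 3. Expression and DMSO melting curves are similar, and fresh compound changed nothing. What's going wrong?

Probably nothing is going wrong. IRE1 activators favor the active kinase conformation, which is coupled to back-to-back dimerization, so breaking that interface can also weaken binding. A shift that returns at 20 µM fits this well, and your controls argue against misfolding or bad compound. Part of the wild-type shift may also come from dimerization itself.

- To separate these, run an isothermal dose response from about 30 nM to 100 µM, solubility permitting, at a temperature leaving roughly 20% soluble in DMSO. A right shift suggests weaker binding, while a smaller melting shift at saturation suggests lost stabilization from dimerization.
- For actual affinities, use ITC or tracer competition on purified cytosolic domains, measuring the tracer's Kd for each because it may change too. Dephosphorylate both, since the mutant probably autophosphorylates less, which could also affect binding.
- For a cleaner RNase-dead control, use K907A (human numbering), which leaves the ATP site and interface intact. Confirm that it shifts at 1 µM and fails to splice XBP1, ideally in knockout cells. Wild type plus 4µ8C is a reasonable stopgap.

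I wouldn't use the interface mutant as your control at 1 µM, because a missing response could simply reflect low occupancy. At higher doses, check that it still fails to splice XBP1, since the compound might restore dimers. Do keep the data, though, as they fit your compound's mechanism.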